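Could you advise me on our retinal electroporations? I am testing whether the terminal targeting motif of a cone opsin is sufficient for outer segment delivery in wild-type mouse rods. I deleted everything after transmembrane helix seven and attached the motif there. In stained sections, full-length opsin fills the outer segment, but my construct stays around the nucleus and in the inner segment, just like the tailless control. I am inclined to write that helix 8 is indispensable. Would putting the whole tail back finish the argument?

An opsin held in the endoplasmic reticulum (ER) gives little outer segment signal however good its targeting motif is. Your cut may have caused such retention by removing the basic residues that help secure helix seven on the cytoplasmic side. The whole tail would return those residues along with helix 8, leaving you unable to say which mattered.

1. Mark where helix seven ends and find the first native lysine or arginine beyond it. If your construct still has its basic flank, look for other folding or export problems.
2. Otherwise, add that residue back to both your tailless control and your motif construct, and run all four together. This is the decisive experiment. If only residue plus motif escapes, the junction was probably hiding a functional motif. Include a version with a neutral residue in that position to test whether spacing alone explains it.
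3. Add helix 8 and any native lipid anchor in separate constructs.
4. Use a small N-terminal epitope. A fluorescent protein at the cut could stabilize the opsin and hide the defect.
5. Calculate outer segment signal divided by whole-cell signal after background subtraction, and take one mean per mouse. Include full-length, untargeted and ER-resident standards. Expect roughly half of an untargeted membrane protein to reach the outer segment by default, so rescue up to that level supports only ER escape.
6. If your opsin is glycosylated, look for endoglycosidase H resistance, using PNGase F to mark the fully deglycosylated band. Your imaging ratio cannot separate ER from neighboring plasma membrane.
7. Repeat in rhodopsin-knockout rods with all standards measured afresh. Delivery may drop by more than half without the resident opsin.

The precedent is partial rescue in a single receptor, and the anchoring mechanism is inferred, so let these controls decide. For now, write that sufficiency is inconclusive and that loss of the flanking basic residue could explain retention.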